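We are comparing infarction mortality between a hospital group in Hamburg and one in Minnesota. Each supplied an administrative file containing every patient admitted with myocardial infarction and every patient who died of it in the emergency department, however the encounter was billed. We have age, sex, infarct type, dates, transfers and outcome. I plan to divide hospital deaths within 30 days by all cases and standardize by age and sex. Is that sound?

Yes, go ahead. German and American figures can mislead when they come from inpatient bills alone, since American patients who die before admission may be billed as outpatients and vanish from the count. Both your files include emergency department deaths regardless of billing, so the populations already match in that respect. You have no deaths to restore and no reason to discard same-day stays.

1. Count each group's cases and its hospital deaths within 30 days, including those on the day of arrival.
2. Apply one rule for transfers to both groups.
3. Divide deaths by cases within each age and sex band, and weight those rates to a common reference population.
4. Report the two standardized rates and their ratio, with confidence intervals.
5. Run the same analysis among patients with ST-elevation infarction, to see whether the mix of infarct types contributes to any difference.

Describe the result as a difference in hospital mortality. Attributing it to quality would take more evidence, because the groups may differ in how sick their patients are, how diagnoses are coded and how soon people go home.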